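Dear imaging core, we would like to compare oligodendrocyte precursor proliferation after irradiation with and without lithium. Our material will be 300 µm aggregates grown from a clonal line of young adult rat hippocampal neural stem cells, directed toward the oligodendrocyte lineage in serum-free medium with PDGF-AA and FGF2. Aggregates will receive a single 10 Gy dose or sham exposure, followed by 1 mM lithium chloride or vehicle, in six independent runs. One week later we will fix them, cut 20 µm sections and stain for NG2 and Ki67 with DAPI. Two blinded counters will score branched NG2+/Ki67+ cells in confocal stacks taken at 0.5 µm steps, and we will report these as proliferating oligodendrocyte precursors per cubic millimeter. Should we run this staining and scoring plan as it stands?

The main concern with NG2 is identity. In brain tissue it also labels pericytes and, after injury, some macrophages and microglia, all of which can divide. These aggregates, however, come from a clonal neural line, with no vessels, blood or myeloid founders, so those cells have no plausible source. Serum could push precursors toward astrocytes that retain some NG2, but the medium contains none. FGF2 sustains uncommitted stem cells as well as precursors, yet requiring both NG2 and branching in a lineage-directed culture is a reasonable guard against counting them. An additional lineage marker would add little.

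The treatments could also alter what the markers mean. Irradiated cells can retain Ki67 during early checkpoint arrest, but after a week, durably arrested cells should largely have lost it. Lithium inhibits GSK3 and can affect differentiation and process shape. At 1 mM that inhibition is partial, and there is little reason to expect it to erase branching, while maturation out of the dividing pool would be a real biological result. The added chloride and osmolarity are negligible against the medium.

Geometry comes next. A 300 µm aggregate can have a less well supplied center, but all groups start from the same material, and 20 µm sections give antibodies access to core and rim alike. Crowding could place one cell's NG2 processes around a neighbor's Ki67-positive nucleus, which is the ambiguity that DAPI and 0.5 µm optical steps allow blinded counters to resolve. Irradiation may shrink the aggregates, but counting per volume accommodates that. The result is a density of cycling precursors, which is exactly how it will be reported. Sham groups with and without lithium separate a general growth effect from one specific to irradiation, and six independent runs provide true replication.

None of these concerns warrants changing the design. With high confidence, the staining and scoring plan should be run as it stands.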